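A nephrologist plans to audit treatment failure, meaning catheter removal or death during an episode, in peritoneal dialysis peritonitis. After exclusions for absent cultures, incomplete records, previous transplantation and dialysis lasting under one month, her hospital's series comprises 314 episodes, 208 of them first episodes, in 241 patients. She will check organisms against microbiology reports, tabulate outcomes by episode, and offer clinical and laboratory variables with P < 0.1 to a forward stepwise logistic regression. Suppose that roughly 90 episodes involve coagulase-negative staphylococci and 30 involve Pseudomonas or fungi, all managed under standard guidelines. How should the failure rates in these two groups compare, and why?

I start with how these organisms behave. Coagulase-negative staphylococci usually arrive by touch contamination, cause mild peritonitis and respond to intraperitoneal antibiotics, although biofilm can cause relapse. Pseudomonas is harder to eradicate and often involves the exit site or tunnel. Fungi are rarely cleared with the catheter in place.

I wonder whether repeat episodes could distort the comparison by overweighting susceptible patients. But 314 episodes in 241 patients is only 1.3 each, so clustering should widen the confidence intervals modestly. To erase a severalfold difference, a handful of patients would have to supply most of the failures, which is implausible when death or catheter removal usually ends their contribution.

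I also notice that the endpoint partly records a treatment decision. Guidelines call for immediate catheter removal once fungi are identified, so virtually every fungal episode counts as failure even when the patient recovers well. That matters for interpretation, but catheter loss is a real outcome and is exactly what she set out to count.

I therefore expect failure to be several times more common with Pseudomonas or fungi. As rough estimates, 10 to 15% of the staphylococcal episodes should fail, or 9 to 14 of 90, against 50 to 80%, or 15 to 24 of 30, with a larger fungal share pushing towards the upper end. The gap reflects greater virulence, persistent catheter infection and guideline-directed removal, and it should be evident in her tables.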